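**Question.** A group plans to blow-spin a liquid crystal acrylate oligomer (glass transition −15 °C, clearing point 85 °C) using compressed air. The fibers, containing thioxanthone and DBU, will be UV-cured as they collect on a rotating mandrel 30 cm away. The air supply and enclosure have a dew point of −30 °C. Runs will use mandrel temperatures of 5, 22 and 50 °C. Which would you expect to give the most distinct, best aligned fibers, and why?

**Model answer.** Condensation on the coldest mandrel is the obvious concern, but 5 °C is far above the dew point.

What matters more is that one setting governs two competing processes. Where a liquid is being solidified by reaction, heat hastens its spreading but also shortens the time available to spread. A prediction from viscosity alone can therefore come out backwards.

This oligomer is above its glass transition in all three runs, so none freezes the fibers, and fusion and disordering continue until crosslinking stops them. Choosing 5 °C for its higher viscosity overlooks the slower cure, and risks a mat that merges or dissolves on washing.

The best provisional choice is 50 °C. This cannot be derived from first principles. It comes from electrospinning, where such oligomers photocured in air can show better definition and alignment at about 50 °C than without heating, apparently because earlier gelation outweighs faster relaxation. That evidence is limited and covers neither chilling nor blow spinning. The group should start at 50 °C, which is below the clearing point, and hold light and airflow constant across the runs. To settle the ranking, they should wash each mat in dichloromethane, then judge fiber outlines by electron microscopy and mesogen order between crossed polarizers.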